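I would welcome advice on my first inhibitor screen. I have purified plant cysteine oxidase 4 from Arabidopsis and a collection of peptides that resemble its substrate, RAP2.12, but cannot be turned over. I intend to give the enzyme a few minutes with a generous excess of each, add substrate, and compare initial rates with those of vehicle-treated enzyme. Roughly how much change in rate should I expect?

Test a few peptides in both orders of addition, alongside freshly diluted enzyme, before you screen the collection. With your present plan, expect rates several times the control rate, so that your intended inhibitors read as strong activators. When PCO4 encounters mimic and substrate at once, expect an increase of less than twofold, or none. The order probably accounts for this difference, and a parallel comparison will settle whether it does.

1. Make a double-strength enzyme mix with FeSO4 and ascorbate, and a double-strength substrate mix with TCEP.

2. For preincubation, include 400 µM candidate in the enzyme mix. For simultaneous addition, include it in the substrate mix. Give each arrangement a vehicle control and an unrelated peptide at the candidate's concentration.

3. Hold for six minutes at 25 °C and combine equal volumes. The reaction should contain 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM FeSO4, 1 mM ascorbate and 5 mM TCEP, at pH 8.

4. Measure initial rates and divide each by its own vehicle rate. Matching ratios show that order does not matter for that candidate. Judge any increase against the unrelated peptide, which can itself raise the rate modestly.

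5. Assay enzyme immediately after dilution, with and without mimic. A control that has also waited cannot tell you whether the mimic speeds the enzyme up or keeps it from losing activity.

6. Compare the rates themselves. If enzyme held with mimic exceeds both fresh samples and the held control, that points to real activation. If it only comes near fresh enzyme while the held control falls, protection is enough to explain the gain.

If activity falls during the hold, correct the holding conditions first. If the two orders agree, keep your original protocol. If preincubation still raises rates, try simultaneous addition for the screen, and retain a separate preincubated condition to catch slow binders.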